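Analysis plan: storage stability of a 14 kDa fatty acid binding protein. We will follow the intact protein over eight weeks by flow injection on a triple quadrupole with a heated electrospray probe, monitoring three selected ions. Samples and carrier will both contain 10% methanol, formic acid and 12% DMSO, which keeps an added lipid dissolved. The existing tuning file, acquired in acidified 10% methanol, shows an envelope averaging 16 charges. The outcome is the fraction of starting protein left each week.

We will fix the monitored ions only after acquiring a full scan in the 12% DMSO carrier at the final probe settings. Despite its low volatility, DMSO does not reliably supercharge proteins. Between about 5% and 15% it can lower their charge, even after acid has unfolded them, by as much as two or three. Selected ion monitoring would hide this movement, and ions copied from the tuning file would simply look weak.

1. We will provisionally centre on 14+, since 16 multiplied by 0.85–0.9 is 13.6–14.4.
2. From the full scan, we will obtain the mean charge, Σ(zI)/ΣI, with I denoting intensity at charge z.
3. We will keep the three neighbouring states giving the most total signal, verifying that they contain the highest peak and that a step either way gains nothing.
4. Channels will be set to M/z + 1.007, using average mass M.

Published findings are mixed, and our instrument may behave differently. The analyst will therefore check the shift against DMSO-free scans taken beforehand and again after flushing.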